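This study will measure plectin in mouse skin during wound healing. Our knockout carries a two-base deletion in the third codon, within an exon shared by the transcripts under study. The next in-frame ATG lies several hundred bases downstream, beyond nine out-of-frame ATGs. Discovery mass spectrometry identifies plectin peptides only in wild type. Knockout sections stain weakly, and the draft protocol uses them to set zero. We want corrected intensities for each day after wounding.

**Choice of blank.** Zero will be set by an independent null. A frameshift this early can leave up to roughly 10% of normal protein, probably through downstream initiation, and subtracting that would lower every measurement. Intervening ATGs do not guarantee silence, and discovery mass spectrometry can miss protein that antibodies detect. The 10% figure rests on limited evidence, so we will measure our own allele.

**Controls.** We will delete the whole gene, check the locus for rearrangements, and confirm transcript loss by qRT-PCR. In the frameshift line, we will measure mRNA, map the epitopes retained in the predicted product, and check localization with two antibodies.

**Primary comparison.** Wild type, frameshift and null will be stained together. Their mean unsaturated intensities, W, M and N, give the residual fraction (M − N)/(W − N). The frameshift signal will count as background only if it matches the null across replicates.

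**Fallback.** Without a null, we will subtract only a no-primary control, report the remainder as possible residual protein, and describe expression as strongly reduced.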